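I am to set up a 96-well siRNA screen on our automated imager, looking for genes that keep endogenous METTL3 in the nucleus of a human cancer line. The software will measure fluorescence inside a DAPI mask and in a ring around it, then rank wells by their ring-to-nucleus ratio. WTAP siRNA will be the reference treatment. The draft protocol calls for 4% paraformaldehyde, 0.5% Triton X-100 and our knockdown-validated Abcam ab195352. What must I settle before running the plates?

First, I must change the primary antibody to Proteintech 15073-1-AP at 1:100. In cultured cells prepared this way, ab195352 lights up nuclei but gives little or no signal from cytoplasmic METTL3. The ring would stay dim even after WTAP depletion, and real hits could look like inactive wells or simple losses of nuclear protein. No segmentation setting can recover protein that was never stained. The Proteintech antibody gives comparable nuclei and also detects the pool I am screening for.

The existing validation doesn't help me here. It shows that the signal belongs to METTL3, without showing that all the METTL3 gives a signal.

Second, I will run a pilot plate with non-targeting and METTL3 siRNA. Only ring fluorescence that drops on depletion will count as real.

Third, I want a positive control independent of transfection. Alongside the WTAP wells, I will include MDA-MB-231 cells given 5 mM aspirin plus 3 mM nicotinamide for 24 hours, which sends wild-type METTL3 toward the cytoplasm.

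Fourth, I will blot nuclear and cytoplasmic fractions from control and WTAP-depleted cells, with compartment markers to check the separation. Our Abcam stock can go to this job, since it recognizes both pools on a membrane. A clear band in clean cytoplasmic extract beside empty rings would tell me that the imaging is missing protein.

Fifth, I will confirm the strongest hits by the same fractionation and, if the line takes up plasmid well, by expressing Myc-tagged METTL3 and staining with anti-Myc. That gives me a view of location that doesn't depend on either METTL3 antibody.

I could spend weeks adjusting fixation to use up what we have, but that is an unproven rescue, and a working reagent is available. I will order enough 15073-1-AP for the pilot and the whole screen.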